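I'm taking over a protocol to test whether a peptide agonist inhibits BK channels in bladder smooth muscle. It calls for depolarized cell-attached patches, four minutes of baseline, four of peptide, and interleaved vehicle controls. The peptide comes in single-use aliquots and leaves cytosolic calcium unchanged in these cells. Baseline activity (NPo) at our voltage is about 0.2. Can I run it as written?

There is just one test condition, so I should ask whether it gives an inhibitor the chance to show itself. A brake is hard to detect on something that's barely moving. Angiotensin II's effect on renal arteriolar BK channels gets missed that way: openings are very rare, and its calcium rise counteracts the inhibition, until ionomycin is used to hold calcium high first.

Neither ingredient is present here. An NPo of 0.2 leaves ample room for a measurable fall, and this peptide produces no calcium rise to disguise one.

I'll run it unchanged, calculate 1 − NPo(peptide)/NPo(baseline) for each patch, and compare the values with the vehicle controls.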